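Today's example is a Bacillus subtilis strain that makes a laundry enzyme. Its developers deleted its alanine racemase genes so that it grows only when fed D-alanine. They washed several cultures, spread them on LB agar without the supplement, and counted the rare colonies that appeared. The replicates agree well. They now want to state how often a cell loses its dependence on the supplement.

Ask yourselves what a cell must do to be counted. A mutant making barely enough D-alanine may build a weak wall and burst on LB. Every replicate would miss it equally.

So we also use agar that supports such cells osmotically. Autoclave 75 g/L brain-heart infusion with 20 g/L agar, separately autoclave 200 g/L sucrose with 10 mM magnesium sulfate, and combine equal volumes. Spread the same washed, independent cultures on this and on LB, with and without 200 µg/mL D-alanine. Count until the numbers stop rising, and restreak each candidate on the selective agar it came from.

For each medium, divide confirmed escapees by viable cells plated and give a confidence interval. If nothing grows, the 95% upper bound is three divided by cells plated. The higher frequency is the one your containment claim rests on.

How much might LB miss? In E. coli, the gap can be around tenfold. That rests on few strains, and nutrient differences may contribute, so for Bacillus you must measure the gap yourselves.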